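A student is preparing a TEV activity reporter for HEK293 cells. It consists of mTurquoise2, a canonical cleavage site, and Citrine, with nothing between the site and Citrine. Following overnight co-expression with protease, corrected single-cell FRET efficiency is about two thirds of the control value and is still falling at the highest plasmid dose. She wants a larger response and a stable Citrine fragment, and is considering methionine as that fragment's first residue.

Question 1. How much reporter has been cut?

Only about a third has been cut. The cleaved fraction is approximately 1 − R, where R = E(with protease)/E(without protease). The continuing dose response shows that overnight expression has not finished the reaction, probably because folded Citrine limits access.

Question 2. TEV tolerates methionine after the cut in vitro. Why avoid it here?

An unfinished reaction exposes every rate penalty. For first-order cleavage at relative rate f, the uncut fraction becomes R^f. Using a rough f of 0.1 leaves about 96% intact, so the response would nearly vanish. That estimate has thin support and needs checking in each construct.

Question 3. What should she build, and how should she judge it?

She should retain glycine and place a charged spacer of roughly ten residues before Citrine, which can both speed cleavage and preserve the fragment. She should compare constructs at an equal, subsaturating protease dose. A good one gives R near zero, similar values across cells, and a calibrated donor-to-acceptor ratio near one.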